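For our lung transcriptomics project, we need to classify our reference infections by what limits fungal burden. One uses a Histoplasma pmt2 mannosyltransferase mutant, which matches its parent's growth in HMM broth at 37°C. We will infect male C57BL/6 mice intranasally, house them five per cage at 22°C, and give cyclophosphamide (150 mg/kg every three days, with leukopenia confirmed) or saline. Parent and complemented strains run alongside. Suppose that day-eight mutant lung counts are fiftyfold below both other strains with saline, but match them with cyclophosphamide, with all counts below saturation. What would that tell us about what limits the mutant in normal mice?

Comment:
We should first ask how much of a handicap fiftyfold represents. It is between five and six doublings over eight days, or about 0.7 per day. If the parent doubles roughly every twelve hours in the lung, a mutant doubling every eighteen or nineteen would fall that far behind with no extra killing at all. A moderate growth restriction would be enough.

A secondary mutation is unlikely, since complementation restores burden. Poor delivery or low inoculum viability should depress counts in both treatment arms, and a shared ceiling cannot explain the convergence because we are below saturation. Cyclophosphamide would therefore be removing something that really restrains the mutant. With an altered cell wall, greater vulnerability to leukocytes is the tempting candidate.

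But depleting leukocytes can also blunt fever, and drug-treated mice may run cool, particularly at 22°C, well below thermoneutrality even with some help from huddling. Our only evidence of normal growth comes from 37°C. Healthy mice reach about 38°C during their active hours, and inflammation may push them higher, so our arms could differ by a degree or two. Protein O-mannosylation supports wall integrity and the folding of secreted proteins, both of which heat strains. Near a strain's upper limit, that small difference could easily cost a third of its growth rate, which is all we need to explain. Complementation would repair this defect too, so our controls would look identical under either mechanism.

We would conclude that the mutant is limited by a cyclophosphamide-sensitive host condition, and leave it unassigned between direct immune control and body temperature. We can be confident the design cannot separate them, although heat sensitivity itself is only a possibility. Before labelling it for the transcriptomics, we will record core temperatures day and night in both infected arms, then compare all three strains in HMM across that measured range. Normal mutant growth at the highest temperatures would make the immune classification much more credible.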